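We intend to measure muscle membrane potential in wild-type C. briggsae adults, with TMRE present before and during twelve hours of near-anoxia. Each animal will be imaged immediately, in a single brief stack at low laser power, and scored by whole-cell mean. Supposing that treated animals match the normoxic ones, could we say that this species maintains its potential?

Bleaching is the usual objection, but one brief, gentle scan per animal leaves little room for it.

My concern is that one number covers everything stained in the cell. A total can hold steady while its intended source fades, provided that the treatment supplies another.

In C. elegans, hypoxia supplies mitochondrial protein aggregates, which TMRE stains for unknown reasons, even in wild type. I would suspect the same in a close relative, although you would have to check. Bright aggregates could offset dim mitochondria, and you would credit the species with a tolerance it lacks.

Equal means therefore wouldn't establish your claim. Inspect slices that resolve spots within mitochondria, and omit exclusion if puncta are absent. Otherwise, remove them from a permissive mitochondrial mask, with about one resolution width around each, and count them as a separate outcome. Keep the detection settings identical between groups and verify that FCCP abolishes the remaining signal. Then compare the per-worm medians of those remaining pixels.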